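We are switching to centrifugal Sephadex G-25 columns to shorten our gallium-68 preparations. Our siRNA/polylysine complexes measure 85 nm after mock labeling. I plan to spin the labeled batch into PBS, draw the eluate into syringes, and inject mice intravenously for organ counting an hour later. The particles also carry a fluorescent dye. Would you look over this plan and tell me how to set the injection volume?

Injecting straight from the column is customary, but desalting into PBS can create micron-sized aggregates that inflate lung counts. Spin columns also involve resin and PBS, although the evidence comes from gravity columns.

Send the eluate through a sterile 0.22 µm PVDF filter, allowing for roughly 20% loss. Measure the filtrate against fluorescent standards of your particles, then use volume = dose per kilogram × body mass ÷ filtrate concentration. Practice without radioactivity first, checking recovery, siRNA retention and size. You need one population with polydispersity below about 0.3.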